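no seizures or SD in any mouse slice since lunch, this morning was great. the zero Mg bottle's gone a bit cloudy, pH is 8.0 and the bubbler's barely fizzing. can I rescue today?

Probably, yes. Your carbogen has all but stopped, so CO2 loss has raised the pH and precipitated calcium, and the slices are short of oxygen.

- Check the cylinder and swap it if empty. Otherwise, look for a leak, kink or blocked stone.
- Discard the cloudy solution, since its calcium is now unreliable. Make fresh, bubble for 15 minutes before adding calcium, and confirm pH 7.3 to 7.4.
- Flush the lines and check the flow.
- If the holding chamber shares that gas, move the slices into gassed normal ACSF first.

After 30 minutes of recovery, test an unused slice. If its evoked response resembles this morning's, give it 45 to 60 minutes in zero Mg. If two slices look poor, recut or stop. Exclude the recordings since lunch.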